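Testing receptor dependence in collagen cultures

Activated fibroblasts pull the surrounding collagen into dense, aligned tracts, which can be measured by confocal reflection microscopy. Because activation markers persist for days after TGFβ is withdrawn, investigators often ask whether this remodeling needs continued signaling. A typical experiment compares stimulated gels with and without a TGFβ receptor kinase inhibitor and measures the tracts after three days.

It is customary to choose an ample dose and verify SMAD suppression and viability, but this overlooks stimulation by the inhibitor itself. LY2109761 suppresses remodeling near 2 µM, whereas 20 µM can induce it through MEK–ERK while passing both checks. GW788388 can also lose its effect at high doses, although its mechanism is less clear.

First confirm that TGFβ increases remodeling in the preactivated cells. Then apply a threefold inhibitor series from 0.25 to 20 µM, 90 minutes before stimulation, with uniform DMSO of 0.2% or less. Include gels given inhibitor alone, particularly at the top dose. Any excess over vehicle in these gels reveals stimulation by the drug.

Express inhibition as (T − D)/(T − C), where T, D and C are the signals for TGFβ, TGFβ plus drug, and vehicle. Examine the unfitted values for a rebound. Select the lowest nontoxic dose that silences SMAD and suppresses remodeling without elevating phospho-ERK relative to total ERK.

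These concentrations derive from one culture system. Repeat the titration whenever the cells, compound or feeding schedule change.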